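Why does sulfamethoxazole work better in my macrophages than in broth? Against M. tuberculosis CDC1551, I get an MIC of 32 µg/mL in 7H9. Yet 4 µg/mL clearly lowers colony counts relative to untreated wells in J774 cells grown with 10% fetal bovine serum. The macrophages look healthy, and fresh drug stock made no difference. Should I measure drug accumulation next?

Check vitamin B12 first, because serum supplies it and 7H9 does not. CDC1551 has a defective MetH methionine synthase, and B12 represses its backup, MetE. This is thought to strand folate in its methylated form, making sulfonamides much more potent.

Repeat the MIC in plain broth, with 1 µM cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Run MetH-intact H37Rv alongside, and require drug-free growth in every condition. A large drop confined to CDC1551 and persisting with methionine supports this explanation. It also means your macrophage result may not extend to other strains.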